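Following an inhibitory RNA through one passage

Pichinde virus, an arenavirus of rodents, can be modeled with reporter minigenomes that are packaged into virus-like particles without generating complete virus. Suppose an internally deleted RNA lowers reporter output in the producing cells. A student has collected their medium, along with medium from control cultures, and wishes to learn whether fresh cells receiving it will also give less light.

A quick test in recipients loaded with nucleoprotein and polymerase could wrongly suggest that inhibition ends with the producers. With the related Tacaribe virus, such recipients give nearly equal signals even when one preparation contains less packaged minigenome. Relief of competition for these proteins is the likely, though unproven, explanation.

The student should therefore base the answer on recipients given no plasmids. Producers should contain limiting nucleoprotein and polymerase and a nanoluciferase minigenome of roughly natural length. Each harvest is shared between plain and supplemented recipients, since the Tacaribe behavior cannot be assumed for Pichinde.

For each recipient type, relative activity equals light with the deleted RNA divided by light without it. A value below one that approaches one upon supplementation reveals concealed inhibition.

Plain recipients are suitable if their control signal weakens with dilution and clearly surpasses that from polymerase-free producers. Otherwise, helper doses must be adjusted for well area, titrated and checked by dilution again. Finally, measuring both RNAs in the particles shows whether reduced packaging contributes.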